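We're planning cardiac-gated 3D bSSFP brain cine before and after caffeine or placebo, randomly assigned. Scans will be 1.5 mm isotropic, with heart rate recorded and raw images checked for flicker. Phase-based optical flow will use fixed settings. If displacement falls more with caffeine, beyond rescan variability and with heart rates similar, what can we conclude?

Best answer: Whenever motion is inferred from brightness, ask whether the sampling could have produced the difference. Large elements blend materials, whose fluctuations may masquerade as movement. That is probably why this method can overstate brain displacement with voxels above about 1.8 mm, even at matched matrix and smoothing. A coarse baseline followed by a fine scan could thus mimic a fall.

That requires coarse voxels, however, and yours are all 1.5 mm, inside the 1.2 to 1.8 mm range where estimates are consistent. You can conclude that caffeine reduces apparent brain displacement under your conditions. Run the usual comparison of changes between groups, and report the effect with its confidence interval.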